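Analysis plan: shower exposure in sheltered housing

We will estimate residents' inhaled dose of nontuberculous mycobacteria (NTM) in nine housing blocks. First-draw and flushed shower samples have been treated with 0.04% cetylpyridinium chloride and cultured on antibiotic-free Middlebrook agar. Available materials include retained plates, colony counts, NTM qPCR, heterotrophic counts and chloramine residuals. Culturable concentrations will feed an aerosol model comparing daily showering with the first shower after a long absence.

Modeled dose scales with concentration, so colony identity will be established before modeling. After stagnation, organisms surviving pretreatment can reduce the NTM share of colonies from three quarters or more to below a tenth. Raw totals could therefore exaggerate recovered NTM tenfold in the very scenario of interest.

Samples with heterotrophic counts in the thousands per mL will be marked as suspect, using this as an unvalidated guide. Correlation with qPCR will not count as confirmation, because NTM and competitors can multiply together.

At least 10% of each sample's colonies will be randomly selected for MALDI-TOF, with bead beating, a mycobacterial library and a positive control. Unidentified isolates will undergo acid-fast staining or sequencing. The model input will be:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

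Fractions will not be pooled across blocks or flush stages. Tables will show both counts and isolate numbers. Where adjusted counts are low but qPCR is high, we will report both and label the culture compromised and the dose unreliable, since overgrowth may conceal NTM.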